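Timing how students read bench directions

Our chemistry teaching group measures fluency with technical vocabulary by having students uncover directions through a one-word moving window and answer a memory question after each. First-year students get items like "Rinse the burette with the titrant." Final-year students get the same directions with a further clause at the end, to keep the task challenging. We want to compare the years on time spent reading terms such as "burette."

1. Give both years directions of the same total length. Appending a clause can cut times on earlier words by roughly a quarter, which would pass for greater fluency in the senior students.
2. If the task needs to be harder, extend everyone's items and rerun the first-year baseline. Neither asking memory questions nor scoring only the shared terms prevents the speedup.
3. To learn how large the shift is for bench directions, randomize students within one year to short or extended items and compare the shared words. The expected size rests on limited evidence.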